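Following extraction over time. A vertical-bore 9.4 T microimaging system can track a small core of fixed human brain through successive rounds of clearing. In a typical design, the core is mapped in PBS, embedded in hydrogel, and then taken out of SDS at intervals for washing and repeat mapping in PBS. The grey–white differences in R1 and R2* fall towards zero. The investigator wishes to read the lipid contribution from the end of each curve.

Two processes drive these curves downward. Detergent removes lipid, and the core takes up water, reaching as much as about three times its initial volume. Washing in PBS leaves it enlarged. Because the surviving material is diluted, a curve can approach zero even when substantial sources of contrast remain. The series therefore needs a final measurement at the original volume.

Begin by measuring grey and white matter volumes at baseline and at every later session, always with a vial of the surrounding medium in view. After the last clearing round, wash out the SDS and acquire the final PBS maps. Next, transfer the unstained core to 47.5% 2,2′-thiodiethanol (TDE), which shrinks cleared tissue to about its starting size. Wait until volume and rates are stable, confirm that both tissues are near their baseline volumes, and map the core again. Part of the contrast may be restored, plausibly through differences in protein and water content.

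For each rate, define C = R(white) − R(grey). The fraction lost is 1 − C(after)/C(baseline). Give both the buffer-matched PBS endpoint and the volume-matched TDE endpoint.

An unvalidated calculation helps to interpret the gap between them. Subtract the medium's rate from each tissue's rate, multiply by that tissue's volume relative to baseline, and form the contrast again. If the corrected PBS and TDE contrasts agree, dilution is a reasonable explanation. If they differ, suspect the solvent or the model.

Neither endpoint measures lipid alone. TDE modifies relaxation and contributes protons, so the vial and echo decay curves need inspection. Adjacent tissue should be tested for iron loss, which particularly affects R2*, and for residual lipid, which lingers longest in white matter. Recovery in TDE rests on scant qualitative evidence that does not distinguish shrinkage from solvent effects. Determine it separately for each rate, and do not presume it in young animals or with other clearing chemistries.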